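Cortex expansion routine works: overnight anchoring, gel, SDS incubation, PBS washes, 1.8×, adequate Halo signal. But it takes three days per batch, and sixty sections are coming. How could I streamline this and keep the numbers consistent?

I'd start by shortening the anchoring and running overlapping batches. Most of your three days is waiting, so five batches of twelve, started on consecutive days, would finish in about seven working days even with no protocol changes.

Overnight anchoring is the likeliest step to be longer than necessary. Assuming you use Acryloyl-X on sections of about 50 µm, try two to three hours at 0.1 mg/mL at room temperature with shaking. You could then anchor, gel and start SDS on day one, and wash and image on day two. Four 20 minute washes in several milliliters of PBS are a reasonable start for thin gels. Keep the first two warm, because SDS precipitates in the cold. I wouldn't switch to proteinase K for speed, since it can release the fragments carrying your Halo dye.

For a one-day preparation, a low-acrylate gel can expand PFA-fixed cortex about twofold without SDS. Anchor for one hour at 0.033 mg/mL, then soak for 30 minutes on ice in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.02% bisacrylamide, 0.002% 4-hydroxy-TEMPO and 0.2% each of TEMED and APS. Polymerize for one hour at 37°C and give three one-hour washes in pure water. Results in water vary between labs and recipes, so check for cracks.

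Test either change first on three or four spare sections cut at the midline, giving one half each schedule. Compare expansion, distortion and total background-subtracted Halo signal from the same cells before and after processing. I'd accept expansion reproducible within 5% and retention no more than 10% below your current method. If signal drops, especially in the middle of the section, keep your routine with overnight anchoring, which costs almost no bench time anyway. Use one protocol for all sixty.

For consistency, make enough monomer for the whole study from one lot of sodium acrylate and freeze single-use aliquots. Aliquot the anchor in dry DMSO too. Use identical spacers, fix incubation times and temperatures, and add APS on ice to only enough solution for four to six sections, so the last ones infiltrate before it sets.

Spread experimental groups across batches, and include a section from one reference brain in each. Measure every gel's expansion rather than assuming 1.8×, and image in the final wash solution with fixed settings. Book the microscope before you start, since imaging will probably become the bottleneck. Washed gels can wait several days in the dark at 4°C.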